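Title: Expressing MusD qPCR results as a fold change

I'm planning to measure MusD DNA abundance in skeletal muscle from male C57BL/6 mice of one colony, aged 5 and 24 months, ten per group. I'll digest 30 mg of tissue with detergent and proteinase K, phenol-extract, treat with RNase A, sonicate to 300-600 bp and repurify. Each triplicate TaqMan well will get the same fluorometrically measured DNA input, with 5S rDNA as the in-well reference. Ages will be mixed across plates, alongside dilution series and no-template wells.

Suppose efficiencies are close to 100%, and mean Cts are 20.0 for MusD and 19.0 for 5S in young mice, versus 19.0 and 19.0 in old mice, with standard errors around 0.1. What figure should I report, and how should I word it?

I'll start with the arithmetic. MusD minus 5S is 1.0 cycle in young mice and 0.0 in old mice, so ΔΔCt is −1.0, which at near-perfect efficiency is a twofold increase.

I do wonder about the reference, because 5S rDNA is a tandem repeat whose copy number can vary. To create this result, though, it would have to halve in old muscle, raising its Ct by a cycle at equal DNA input. It stays at 19.0, and MusD shifts by a full cycle against DNA mass alone. A hidden 5S loss would require an almost exactly compensating twofold loading error, which is implausible with fluorometry and matched processing.

Next I ask what the extra template is. RNA is an unlikely contributor after RNase A and without reverse transcription. However, total DNA can include unintegrated MusD cDNA alongside chromosomal copies, and this assay cannot distinguish them. That leaves the number intact but rules out calling it a doubling of insertions.

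I would report 2.0-fold. If 0.1 is the standard error of each group's per-mouse ΔCt, the difference has a standard error of about 0.14 cycles, giving a 95% interval of roughly 1.6 to 2.5. If it applies independently to each of the four Ct means, the interval is nearer 1.5 to 2.7, so calculate it from your per-mouse values. I would write: "MusD DNA abundance, normalised to 5S rDNA, was 2.0-fold higher in skeletal muscle of 24-month-old than 5-month-old male mice (ΔΔCt = −1.0; ten per group). Mean 5S Ct was unchanged at equal DNA input."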